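# Counting cells in sectioned cortex by isotropic fractionation

## Do regional counts add up to the whole cortex?

In fixed mouse cortex that is cryoprotected, embedded in gelatin, cut at 200 μm, stained and dissected into many gray matter areas, summed total cell counts fall roughly a quarter to a third below the count for the opposite cortex dissected whole. This happens even when the nuclear suspension is never washed, and you may notice nothing until you compare totals.

The cause isn't established. Tissue may be lost during sectioning and dissection. Alternatively, cortex dissected whole may include white matter and bordering tissue that the regions leave out. In that case, scaling up to the intact total would inflate gray matter counts.

## How should I set up the counts?

Keep one hemisphere of each animal unsectioned and count its cortex whole. Match the outer boundaries and the treatment of white matter between sides, because any extra tissue on the intact side will look like loss.

Section the other hemisphere and pool the pieces by region. A workable way to count each small region is to homogenize it in a 1 ml glass homogenizer, in a total of 500 μl of dissociation solution containing DAPI, and sample directly without washes.

Where a correction is needed, a workable one, though not independently validated, is:

F = total cells on the intact side / summed cells from matching tissue on the sectioned side

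Multiply each regional count by that animal's F before averaging across animals, and report the raw counts and factors too. This assumes symmetric hemispheres and equal proportional loss across regions and cell types. It leaves regional percentages unchanged and cannot repair selective loss. Corrected totals match intact totals by construction, so their agreement validates nothing.

## Does this apply to other preparations?

The shortfall is known for young male mouse cortex prepared as described. It isn't established for other species, other section thicknesses or sectioning without dissection, so measure recovery afresh for those. If you need only a whole-cortex total, homogenize the cortex whole as usual and apply no sectioning correction.

## Should I correct my counts?

In a few hemisphere pairs, separately count the sectioned side's white matter and trimmings within the intact side's outline, and add them to the regional sum. If the gap closes, correct only for missed gray matter. If a consistent gap remains, use each animal's F from matched tissue. If there was no gap, don't correct.

If you can't run this check, don't borrow a multiplier such as 1.4. Report uncorrected counts and say that they may be underestimates.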